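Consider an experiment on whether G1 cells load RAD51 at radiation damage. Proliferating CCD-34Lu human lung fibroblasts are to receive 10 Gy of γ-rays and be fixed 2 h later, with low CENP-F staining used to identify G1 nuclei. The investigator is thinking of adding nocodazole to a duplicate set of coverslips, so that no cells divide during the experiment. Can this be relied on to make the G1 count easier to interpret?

Yes. In these cells, at this dose and time, the block is known to work. Without it, cells irradiated in mitosis, or in G2 if they escape arrest, can divide before fixation. Their daughters are CENP-F-low and can show RAD51 foci, so inherited damage is mistaken for a response to damage inflicted in G1. Blocking mitosis removes this carry-over and can leave no detectable RAD51-positive G1 cells.

Add nocodazole at 50 ng/mL 1 h before irradiation, and keep it present until fixation. Prepare vehicle cultures alongside, with sham-irradiated controls for both treatments, and stain them all for CENP-F and RAD51. Confirm in the same experiment that the drug has eliminated anaphases and telophases and left S/G2 RAD51 foci intact. If either check fails, try another mitotic inhibitor or live tracking.

Then compare G1 nuclei in the blocked and vehicle cultures. An unchanged signal means that carry-over is negligible. After a partial fall, attribute at most the remainder to G1. If the signal vanishes, treat it as carry-over and retain the block in later experiments.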